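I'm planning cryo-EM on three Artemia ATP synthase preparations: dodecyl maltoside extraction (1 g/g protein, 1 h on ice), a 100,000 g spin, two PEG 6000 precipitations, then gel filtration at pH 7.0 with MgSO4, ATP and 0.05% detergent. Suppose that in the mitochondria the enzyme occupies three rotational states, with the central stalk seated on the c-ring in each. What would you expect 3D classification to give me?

My first expectation is three main classes, with the central stalk turned by roughly 120° between them and seated on the c-ring in each. The peripheral stalk gives the alignment a fixed reference, so those states should be distinguishable.

What could spoil that is the detergent separating the head from the membrane motor, or loosening the stalk's contact with the ring. But it would have to affect most particles to change the answer. Dodecyl maltoside at 1 g/g for an hour on ice is a mild, conventional extraction, PEG precipitation is gentle, and neutral buffer with magnesium and nucleotide suits the enzyme. The 0.05% detergent is several times its critical micelle concentration, enough to keep the membrane region soluble. I'd expect dimers to separate largely into monomers, perhaps losing some lipid or a loosely held subunit, but that doesn't ordinarily unseat the central stalk. Gel filtration should deplete free heads, and any remaining fragments look different enough to be sorted out during classification.

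So I'd stay with the first expectation. Given enough particles, you should get intact enzyme in three rotational states with the stalk on the c-ring, reproducibly across the three preparations, alongside some junk classes and perhaps finer substates. The classes will probably be unequal in size, with the rarest giving the lowest resolution, and their proportions will describe the purified sample rather than the working mitochondrion.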